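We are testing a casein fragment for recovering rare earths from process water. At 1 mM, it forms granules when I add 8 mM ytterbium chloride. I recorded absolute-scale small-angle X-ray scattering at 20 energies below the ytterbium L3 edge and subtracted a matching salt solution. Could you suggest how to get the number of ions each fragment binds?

Your granules may accumulate ytterbium chloride, which survives that subtraction. A homogeneous sphere fit would call it all bound, potentially inflating your answer tenfold.

Fit the nonresonant, cross and resonant curves together, using spheres containing fragment·Ybₓ, peptide-free YbCl₃ and water. Give each solute its own density and volume fraction. Write the ytterbium number density as xn₁ + n₂, where n₁ counts complexes and n₂ counts salt units per volume, and report only x. Scattering cannot fix this split uniquely, so bound the parameters plausibly and confirm by measuring metal and peptide in washed granules.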